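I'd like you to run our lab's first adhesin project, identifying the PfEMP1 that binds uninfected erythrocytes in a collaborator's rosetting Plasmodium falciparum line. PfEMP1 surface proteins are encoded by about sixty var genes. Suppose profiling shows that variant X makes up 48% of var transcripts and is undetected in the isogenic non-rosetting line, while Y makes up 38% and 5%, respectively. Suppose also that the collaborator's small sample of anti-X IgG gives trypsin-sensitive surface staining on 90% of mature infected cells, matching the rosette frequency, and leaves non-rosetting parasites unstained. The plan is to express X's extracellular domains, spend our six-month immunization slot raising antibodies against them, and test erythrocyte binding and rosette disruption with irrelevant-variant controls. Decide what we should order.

The case for X rests on the assumption that a cell stained by anti-X displays X and no other PfEMP1. Mutually exclusive var expression makes that the usual expectation, but it has not been measured in this line, and the numbers fit it awkwardly. If 90% of cells express only X, then at most 10% supply the 38% of transcripts belonging to Y. Each would need about seven times as much var message as an X cell.

Nonspecific staining could explain this, but the unstained non-rosetting line and the trypsin sensitivity argue against general stickiness. Cross-reaction with Y remains possible, since a small Y-positive minority in the control could be missed. Differences in stage or passage between the RNA and staining samples could also contribute, as could a Y transcript that is never translated. Either would leave X as the adhesin, although nothing stated supports them.

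The more troublesome explanation is that most rosetting cells express both genes. Near-equal transcript shares are what a stable double expressor would give, and Y is enriched almost eightfold along with the phenotype. Selection for rosetting through Y would then carry X along as a passenger, and anti-X would still stain 90% of cells, match the rosette frequency and spare the control. Y's 5% share in the non-rosetting line does not exclude it, because that could represent a few cells or too little protein to form rosettes.

X remains the better single candidate, but the evidence places it on rosetting cells without showing that it binds anything. Irrelevant-variant controls would not test Y, and a negative result for X would arrive after the slot was spent. Dual expression is unusual, yet plausible enough here to justify a second antigen.

The order should therefore cover both X and Y, prioritizing their N-terminal head regions, where known rosetting variants carry their binding activity. Each should be used in separate animals within the same slot, with the adhesin assigned by the planned erythrocyte binding and rosette disruption comparisons.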